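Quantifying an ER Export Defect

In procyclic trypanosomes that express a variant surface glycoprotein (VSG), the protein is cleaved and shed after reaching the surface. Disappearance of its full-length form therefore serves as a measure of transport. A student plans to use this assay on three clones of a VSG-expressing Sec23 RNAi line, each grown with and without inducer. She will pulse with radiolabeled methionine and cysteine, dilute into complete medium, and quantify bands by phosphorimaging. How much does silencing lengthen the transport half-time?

Answering this requires cycloheximide in all six cultures from the outset of the chase. In such lines, a chase begun by dilution alone produces a VSG signal that strengthens for about 30 minutes, in all likelihood because protein synthesis continues to draw on residual label. Full-length molecules are already being lost during this period, but their loss is concealed, and a fitted half-time comes out too long. Cycloheximide makes the early decline visible.

The student should dilute each pulsed culture tenfold into complete medium containing the drug, for which 10–100 µg/mL is the conventional final concentration. She should collect samples over four hours, spacing them ten minutes apart at first, and immunoprecipitate VSG from both cells and medium.

The sum of those two fractions determines her next step. Where it grows over the early samples, she should check the drug stock and dose, then repeat the chase. Where it shows no growth, she should fit the full-length decay and report each clone's silenced half-time relative to its own cycloheximide-treated control.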